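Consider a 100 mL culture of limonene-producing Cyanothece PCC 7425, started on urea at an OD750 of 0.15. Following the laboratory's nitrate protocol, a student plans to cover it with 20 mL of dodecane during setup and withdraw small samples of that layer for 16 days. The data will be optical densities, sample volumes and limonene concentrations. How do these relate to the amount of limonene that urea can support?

The telling detail is that a dilute urea culture is inheriting a nitrate protocol. This strain tolerates dodecane on nitrate, but at this density on urea the solvent inhibits it.

Let X(t) be biomass per culture volume and q(t) production rate per biomass. With efficient trapping from time T, recovered titer is approximately the integral of qX from T to harvest. Postponing T forfeits the beginning of that integral, when X is small and production probably slight. Immediate addition instead depresses X through the much longer period that follows. Waiting pays whenever the later gain exceeds the early escape, so add the dodecane at about 72 hours. Without inhibition, that gain vanishes, which is why each medium needs its own check.

Mass balance gives the measured quantity:

Titer = (overlay concentration × remaining overlay volume + limonene previously withdrawn) ÷ 0.100 L.

This argument does not fix the best T, and evidence for 72 hours is limited. Compare titers from triplicate immediate and delayed cultures, and divide their growth by that of overlay-free cultures to reveal any remaining inhibition.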